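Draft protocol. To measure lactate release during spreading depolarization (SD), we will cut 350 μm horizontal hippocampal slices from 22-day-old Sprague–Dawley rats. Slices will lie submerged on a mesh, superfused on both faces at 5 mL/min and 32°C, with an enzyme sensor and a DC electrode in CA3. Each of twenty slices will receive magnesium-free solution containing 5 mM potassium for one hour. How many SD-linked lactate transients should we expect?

Comments. The draft raises excitability in general, yet depends on getting one particular response. When a treatment has several possible outcomes, the material and its surroundings can determine which appears, so vigorous activity doesn't guarantee the kind you want.

This solution can produce either SD or seizure-like events (SLEs), and submerged rat tissue happens to favour the latter, even at three weeks. The reason is unsettled. Expect SLEs in about fifteen slices and SD in few or none. Any lactate rise could then be credited to the wrong event.

Spontaneous SD depends mainly on species and chamber, so revise as follows.

1. Substitute mice, in which about 80% of slices give SD with both faces superfused, against about 20% with only the top.
2. If rats are essential, use a true interface chamber or focal potassium, or make SLEs the subject.
3. Classify each event before assigning its lactate signal. In mice, SD shifts the potential by about −3 mV with a slow optical wave, whereas SLEs give about −0.7 mV and brighten the subfields together. Set cutoffs from your own recordings.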